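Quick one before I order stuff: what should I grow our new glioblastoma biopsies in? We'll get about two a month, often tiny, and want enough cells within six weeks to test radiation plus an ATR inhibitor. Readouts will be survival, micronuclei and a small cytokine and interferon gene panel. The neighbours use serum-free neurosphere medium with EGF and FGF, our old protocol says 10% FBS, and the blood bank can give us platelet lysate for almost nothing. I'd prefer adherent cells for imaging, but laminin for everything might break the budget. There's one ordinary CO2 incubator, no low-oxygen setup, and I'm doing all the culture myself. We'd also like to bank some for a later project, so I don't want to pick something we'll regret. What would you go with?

I'd use your neighbours' serum-free medium and grow the cells adherently on laminin. It preserves the original tumour's features much better than 10% FBS, which encourages differentiation and drift. Platelet lysate is less established for glioblastoma, may favour stromal cells, and adds lot variation. It can also switch on type I interferon signalling in glioblastoma cells, which could mask a treatment response in your gene panel. This may vary between cultures, so if you ever try it, first compare untreated MxA and IFN-β transcripts with and without lysate.

Order DMEM/F12 or Neurobasal, B27 without vitamin A, N2, glutamine, antibiotics, EGF, FGF2, laminin and Accutase. Use each growth factor at 20 ng/mL and feed two or three times a week. Your ordinary incubator is fine.

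- Process biopsies the same day, mincing and digesting gently. Start tiny samples in one or two wells of a 24-well or 12-well plate, because sparse cultures struggle, and split about 1:2 or 1:3.
- Coat with laminin at about 10 µg/mL, which costs little at this scale. If expansion gets expensive, grow spheres and coat only the assay plates. Spheres are also worth trying when a sample won't attach. Dilute Geltrex or Matrigel is often cheaper, though less defined.
- Bank a few vials by passage two or three in medium with 10% DMSO, before the big experiment. Snap-freeze a scrap of original tissue if you can, so you can check identity and tumour mutations later, and test for mycoplasma.
- Keep assays small. In 96-well plates, try 0, 2, 4 and 8 Gy, adding inhibitor an hour beforehand. Score micronuclei and collect RNA from larger parallel wells at about 72 hours, then measure viability at 7 to 10 days. Save clonogenic assays for lines that grow well.

Six weeks is realistic for the faster growers, but some biopsies will take months or never establish, particularly IDH-mutant tumours. Ask the neighbours for an established line now so you can settle the doses without spending patient cells. Also ask the surgeons for ultrasonic aspirate, if your consent covers it, as it often yields far more viable tumour than the biopsy.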